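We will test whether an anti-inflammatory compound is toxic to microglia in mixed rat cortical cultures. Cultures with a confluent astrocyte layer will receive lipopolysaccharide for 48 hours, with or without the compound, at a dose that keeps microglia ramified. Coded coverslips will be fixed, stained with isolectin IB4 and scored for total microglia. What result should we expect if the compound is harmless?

My concern is that the treatment alters the form of the thing being counted, while just one marker establishes its presence. Markers depend on particular features, and members of a group that lack them are counted out. Bacteriologists see this in Staphylococcus aureus CC398, where DNA markers for one livestock lineage miss another in China, which is then classed as human-associated.

Your overlooked group would be the cells kept ramified. Expect a lower count with the compound even if no cell dies, so that a useful drug could be rejected as toxic.

IB4 stains round, activated microglia brightly in these cultures, but ramified cells can be nearly indistinguishable from the background. Please measure totals with anti-Iba1, starting at 1:800 overnight at 4°C, and choose at least ten random fields without consulting the lectin channel. Then give round, IB4-bright cells as a fraction of all Iba1-positive cells. A compound that merely prevents rounding should lower that fraction and leave the total unchanged.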